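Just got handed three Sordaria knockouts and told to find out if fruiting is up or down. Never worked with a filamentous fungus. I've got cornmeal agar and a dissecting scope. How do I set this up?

Grow the knockouts beside their parental wild type and count perithecia, the black, pear-shaped fruiting bodies. Assuming it's Sordaria macrospora, it is self-fertile, so no crossing is needed. Ask for the exact parent, including any ku70 or spore colour background.

Grow all four strains on cornmeal agar for two or three days. With a sterile straw or scalpel, move a 5 mm plug from each growing edge to the centre of a fresh plate, mycelium down. Use four plates per strain, all poured to the same volume, say 25 ml. Keep them together at 25 degrees in the light, unsealed in a loosely covered box, because poor aeration inhibits fruiting.

Mark the colony edges daily until the plates fill, then score at days 7, 10 and 14 to separate late fruiting from reduced fruiting. Photograph four 1 cm squares per plate at a fixed distance from the plug, avoiding the rim, where perithecia crowd. Count blind, average per plate and repeat the experiment three times.

Note any strain that stalls at tiny, pale or brown precursors, and squash a few perithecia in water to check for dark spores, ideally under a compound microscope. If wild type hasn't fruited by day 10, try fresh medium made to your lab's fruiting recipe. Ripe spores shoot onto the lids, so open one strain at a time.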